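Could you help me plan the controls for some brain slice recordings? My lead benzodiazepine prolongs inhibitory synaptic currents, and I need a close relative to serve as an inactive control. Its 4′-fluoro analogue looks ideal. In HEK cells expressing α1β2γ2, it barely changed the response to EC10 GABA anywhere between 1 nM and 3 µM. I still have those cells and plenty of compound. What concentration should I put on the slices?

Go back to the HEK cells before choosing one. Your analogue could be enhancing current through the benzodiazepine site while suppressing it elsewhere, and its 4′ halogen raises that suspicion. Such a balance might not hold in slices.

1. Repeat the entire concentration range in 3 µM flumazenil, pre-applying both drugs and keeping GABA at EC10. Check that this flumazenil treatment eliminates diazepam's effect.
2. Divide each current by the response to GABA plus flumazenil. Correct against time-matched controls, and change cells if washout is poor.
3. Gather at least four independent experiments. Look for a concentration-dependent fall whose plateau has a confidence interval excluding 1.

If you find that fall, choose another control, because flumazenil has exposed inhibition that the original curve concealed. Evidence for such masking is limited, so check it in receptors without a functional benzodiazepine site, where the analogue should inhibit unaided.

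If the curve stays level, test diazepam competition for silent binding. Doing that first could confuse inhibition with antagonism. If the analogue passes both tests, match your lead's concentration, staying within the tested range.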